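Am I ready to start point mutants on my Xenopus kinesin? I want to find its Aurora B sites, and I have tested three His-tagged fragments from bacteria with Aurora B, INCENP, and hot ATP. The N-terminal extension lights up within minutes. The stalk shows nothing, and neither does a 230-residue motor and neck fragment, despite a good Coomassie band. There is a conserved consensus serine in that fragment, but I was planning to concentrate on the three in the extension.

Most people would mutate the bright fragment and forget the blanks, but that favors floppy regions and can lose real motor sites. Your motor fragment may be misfolded, which Coomassie staining cannot reveal. A smaller piece containing the very same serine could label well. Nobody can give you good odds on that, but it is cheap to check.

Clone about 120 residues around the serine, with ends in predicted loops, even if that means cutting into the motor. Check solubility and run it next to the 230-residue version, including inactive-kinase, tag, and no-substrate controls. Compare signal per mole after subtracting background. If it is still blank, shift the ends or shorten it again. Park the region only when short, soluble pieces fail too.

If any piece labels reproducibly with active kinase, give that serine a place beside your N-terminal candidates, since brightness does not rank function. Confirm it with an alanine substitution, then look for phosphorylation on the native kinesin, because a cut-down motor can display residues that are ordinarily hidden.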